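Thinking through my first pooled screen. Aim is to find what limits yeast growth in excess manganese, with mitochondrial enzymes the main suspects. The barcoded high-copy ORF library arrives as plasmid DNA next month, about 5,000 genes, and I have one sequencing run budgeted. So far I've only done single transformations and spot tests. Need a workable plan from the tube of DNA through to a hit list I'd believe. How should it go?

Grow one transformed pool with and without manganese, compare barcode counts, and retest the winners individually. Screen the whole library, since transporters may well beat your mitochondrial suspects.

1. Before the DNA arrives, check the marker, promoter and barcode map. Pilot empty-vector cells in selective medium with roughly 0.5 to 20 mM MnCl2, looking for a dose that halves growth rate without precipitating. Keep to one batch of medium.

2. Choose the host. I'd start with BY4741, whose defect in the respiratory regulator Hap1 can expose rescue that W303 hides. That applies to mitochondrial ferredoxin in copper and may not hold for manganese, so pilot a suspect or two in both strains. Avoid antioxidant mutants such as sod2Δ, which can erase or reverse rescue.

3. Practise scaling up lithium acetate transformation. If the library needs amplifying, electroporate E. coli and harvest at least 500,000 colonies from plates to limit skew.

4. Collect at least 250,000 yeast transformants, typically from 10 to 20 reactions, counting dilution plates to confirm. Scrape, mix and freeze aliquots in 15% glycerol.

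5. Recover an aliquot, save two starting samples, and split into four untreated and four manganese cultures of 50 ml at OD600 0.05. If expression needs galactose, induce both arms first.

6. Grow both arms for about ten generations, diluting before OD600 1 and transferring at least five million cells. Match generations rather than hours, and freeze spare pellets.

7. Extract DNA with a method that recovers plasmids, then amplify barcodes with indexed primers for about 20 to 25 cycles. Rehearse this on spare cells before committing your run.

8. Aim for two to five million reads per sample, and ask the facility about PhiX, because amplicons have low diversity.

9. Drop barcodes with fewer than about 50 starting reads and compare treated with untreated using edgeR or DESeq2. Shortlist consistent twofold enrichment at a 5% false discovery rate. CCC1, which moves manganese into the vacuole, is a useful candidate positive control.

10. Verify the top 20 to 30 plasmids, retransform, and test three transformants each against empty vector. This removes hits caused by host mutations.

Rescue can reflect detoxification, so before calling an enzyme limiting, check that manganese lowers its activity and extra copies restore it.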